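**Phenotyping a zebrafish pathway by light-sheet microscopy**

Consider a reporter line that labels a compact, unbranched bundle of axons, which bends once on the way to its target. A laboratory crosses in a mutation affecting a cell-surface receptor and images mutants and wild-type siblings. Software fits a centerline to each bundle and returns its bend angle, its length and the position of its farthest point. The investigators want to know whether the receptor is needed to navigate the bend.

Such images arise from the summed fluorescence of many overlapping axons, and the software draws a full centerline wherever enough of them remain to be seen. When guidance fails at a choice point, many axons may stop while the others turn correctly and finish the journey. Angle, length and farthest point then all look normal. The sign of this partial stall is a thinner bundle beyond the bend, and a centerline discards thickness.

Measure it as follows.

1. Image when most wild-type axons have reached the target. Earlier bundles taper because axons are still arriving.
2. Produce projections in one anatomical orientation, with identical settings. Use pilot controls to fix landmarks for the bend, an edge rule and the end of the search region.
3. With genotypes concealed, measure W1, the width at the bend perpendicular to the bundle, and W2, the greatest width beyond it.
4. Compute W2/W1 for all well-labeled animals, including those whose targets are innervated. Assign zero when axons reach the bend and none pass. Tally separately any bundles that fall short of it.
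5. Make the comparison of ratios between siblings the main test for stalling. Score direction, straying and bundling separately, since an entire bundle can turn wrongly without narrowing.

Interpret the ratio alongside its two widths. Fanning at the bend lowers it, whereas fanning downstream can conceal a loss. Endings clustered at the bend support a stall, while endings distributed along the route suggest slow growth, which older larvae can test. Tissue-restricted disruption can then help establish whether the receptor acts in the axons or their surroundings.

The ratio does not give the proportion of axons stopped, and it is unreliable with sparse labeling or branching pathways. Its support comes from a single choice point in the frog optic tract, so first confirm that wild-type values are consistent in the new pathway.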